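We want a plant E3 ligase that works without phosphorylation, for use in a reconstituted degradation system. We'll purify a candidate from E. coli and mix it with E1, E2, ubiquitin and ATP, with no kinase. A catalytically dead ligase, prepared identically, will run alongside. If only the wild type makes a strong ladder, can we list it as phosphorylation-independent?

Best answer: The usual objection is that the E2 might build chains unaided, but your dead ligase covers that. The weaker link is inferring that something is unnecessary because you left it out. Biological material may furnish it anyway, hiding even a strong dependence. In immunology, dendritic cells given no antigen can still trigger self-reactive T cells, probably by showing pieces of a protein that they make themselves.

Your tube lacks a kinase, but the bacterium making your ligase has several. You could thus certify an enzyme as independent while it runs on phosphate acquired during expression. Though the evidence is limited, a ligase can apparently pick up enough Ser/Thr phosphate in E. coli to support its activity.

Before listing it, titrate lambda phosphatase until the phospho-signal stops falling, using 1 mM MnCl₂ for two hours at 30°C. Remove the phosphatase, and compare with untreated, mock and kinase-rephosphorylated portions. Loss followed by rescue means that phosphorylation probably promotes activity. Call it independent, in this assay, only if the ladder survives verified dephosphorylation.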